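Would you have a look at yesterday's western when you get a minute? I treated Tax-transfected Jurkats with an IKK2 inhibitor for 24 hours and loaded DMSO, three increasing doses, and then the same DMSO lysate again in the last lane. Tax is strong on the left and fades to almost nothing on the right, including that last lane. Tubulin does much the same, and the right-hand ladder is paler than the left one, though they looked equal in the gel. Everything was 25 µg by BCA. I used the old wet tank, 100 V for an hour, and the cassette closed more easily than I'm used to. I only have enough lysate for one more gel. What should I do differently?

This looks like uneven transfer from a loose sandwich. The same DMSO lysate differs between the two ends, and the ladders matched until they left the gel, so you can't read the fading as an inhibitor effect.

Flattened sponges are the likeliest cause. Replace them, or add filter paper until the cassette closes with firm, even resistance, and check for a warped frame or weak latch. Assemble under buffer and roll out each layer. Less likely is a tank problem, so look for a broken or crusted electrode wire and make sure the buffer covers the whole gel. If you use PVDF, wet it completely in methanol first.

Ponceau stain yesterday's membrane, and Coomassie stain the gel if you kept it. Less protein on the right of the membrane, especially with more left in that side of the gel, would confirm poor transfer. If the staining is even, check that the membrane stayed covered with antibody and ECL.

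Before using your remaining samples, do a practice run with any spare lysate loaded equally across the gel and a ladder at each end. Your 100 V for an hour is fine for Tax and tubulin, with fresh, cold buffer, an ice pack and stirring. If the Ponceau still fades with a snug cassette, borrow another tank or a semi-dry unit and test that.

For the real gel, keep DMSO at both ends and shuffle the doses so that a transfer gradient can't mimic a dose response. Since Tax was strong, loading 12 µg would probably work and leave enough for another attempt. Image the Ponceau before blocking, and only quantify if the two DMSO lanes agree.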